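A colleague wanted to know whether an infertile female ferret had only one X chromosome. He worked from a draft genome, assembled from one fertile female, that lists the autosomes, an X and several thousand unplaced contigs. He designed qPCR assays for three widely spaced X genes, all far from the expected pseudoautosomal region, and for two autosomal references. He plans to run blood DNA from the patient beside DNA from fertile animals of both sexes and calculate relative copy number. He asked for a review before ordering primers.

The plan is sound, and he can order the primers.

X coordinates deserve suspicion when an assembly comes from a male. Y sequence can then be built into the X or an autosome, even with no Y listed, so a supposed X target may be absent from females. That calls for comparing local read depth between the sexes before choosing targets. This genome came from a fertile female, who had no Y to contribute, so the ordinary procedure applies.

1. Search each primer pair against the whole assembly, including unplaced contigs, and keep pairs that predict a single product.

2. Run a dilution series and a melt curve for each assay. Look for one product and similar efficiencies close to 100%. This step matters most, because one copy and two copies differ by only one cycle.

3. Run equal amounts of DNA in triplicate from the patient and a few fertile animals of each sex, with no-template controls on the same plate.

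4. For each animal and target, calculate ΔCt as the target Ct minus the mean Ct of the autosomal references.

5. Subtract the mean ΔCt of the fertile females to obtain ΔΔCt. Copy number is 2 × 2^(−ΔΔCt).

6. Read the controls first. Females should give about two copies and males about one. If males also give two, the target may be pseudoautosomal or the primers may amplify a second locus, so replace that assay.

7. Read the patient. One copy at all three targets supports a missing X, while two at all three argues against it. Intermediate or conflicting values need repeating and could reflect mosaicism or a partial deletion.

An abnormal result should be confirmed by karyotyping. A normal result in blood does not exclude low-level mosaicism.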